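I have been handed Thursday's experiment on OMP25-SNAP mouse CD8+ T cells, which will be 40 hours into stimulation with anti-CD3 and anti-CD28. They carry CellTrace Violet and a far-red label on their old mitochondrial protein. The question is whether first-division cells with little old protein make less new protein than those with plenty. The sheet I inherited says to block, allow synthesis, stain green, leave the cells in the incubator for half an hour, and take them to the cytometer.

That last half hour bothers me. Mitophagy will be sending green protein to lysosomes throughout it, and cells low in old label lose green fastest. I could get the expected answer purely from clearance, even with every tube timed identically. Above all, I need a reading before the cells warm up again.

After the block and synthesis period, I'll stain with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C, taking tag-negative and freshly blocked cells along. I'll promptly do three cold washes, spinning five minutes at 4°C, put the tubes on ice, and acquire at once. Any viability stain must be quick and cold. That is my best synthesis estimate, though it includes turnover up to that moment.

Straight after labeling, I'll also give spare aliquots 20 nM bafilomycin A or vehicle and return them to 37°C for readings at 30, 60 and 120 minutes. Another gets 1 µM CCCP for two hours to show that I can detect loss.

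I'll gate on division, then on far-red intensity. Within each gate, S(t) is the green median minus the tag-negative median from the same time, and retention is S(t)/S(0). If dim cells emerge only on rewarming and bafilomycin makes them fewer, I'll call that clearance. I shouldn't expect complete rescue, and I won't know how much is acid quenching and how much is destruction.

What about leftover dye? The cold handling and subtraction are sensible but haven't been optimized, so I must see tagged cells clearly above both controls at time zero. Failing that, I'll wash more or use less dye. My last resort is the shortest warm rest that clears background, after checking that both subsets retain label similarly over it.

If we later want to sort by turnover, I'll rest the cells for at least two hours on purpose. For Thursday, I need the cytometer booked from the moment washing ends.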